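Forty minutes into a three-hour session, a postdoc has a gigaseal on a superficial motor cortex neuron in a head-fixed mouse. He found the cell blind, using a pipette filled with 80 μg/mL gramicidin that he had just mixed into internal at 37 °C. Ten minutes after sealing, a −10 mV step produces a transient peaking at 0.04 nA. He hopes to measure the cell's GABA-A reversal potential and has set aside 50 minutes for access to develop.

**1. What is the series resistance?**

It is 10 mV divided by 0.04 nA, or 250 MΩ.

**2. Should he stay with this neuron?**

No, he should start again with another pipette. Warm, fresh, concentrated gramicidin opens usable patches here within about 10 minutes, and those still exceeding 100 MΩ reportedly never come good. Staying would probably waste 40 minutes.

**3. What would justify a later deadline?**

The rule reflects experience alone, so he should chart resistance for each attempt. If successes bunch near 10 minutes, he can follow a few stragglers, extending only if they prove usable.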